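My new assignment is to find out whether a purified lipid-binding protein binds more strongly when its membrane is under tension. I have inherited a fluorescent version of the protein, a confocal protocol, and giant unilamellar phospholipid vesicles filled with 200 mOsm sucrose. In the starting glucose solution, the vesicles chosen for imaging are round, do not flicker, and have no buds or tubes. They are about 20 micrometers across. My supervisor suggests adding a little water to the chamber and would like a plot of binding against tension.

Most people would dilute the bath and assume that swelling tightens the membrane. Before doing so, I should ask whether there is spare area to absorb the swelling. In folded cells such as neutrophils, reserves can apparently open with no sustained tension increase, so neither a size change nor a restored function demonstrates one. The literature on cells is divided, and I would test that with paired tether pulls before extending this work to them.

My vesicles are round, without flicker, buds or tubes. They have no appreciable reserve, so added volume must stretch the bilayer. I will go ahead with the suggested method.

First, I will check the solutions with an osmometer, cover the chamber against evaporation, and image each vesicle for its baseline rim fluorescence.

Second, I will lower the outside osmolarity by 0.5%, 1% and 2%, keeping the protein concentration constant and letting each step settle. A parallel chamber will receive equal additions of isotonic solution.

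Third, I will estimate the volume ratio as V/V₀ ≈ c₀/c, where c₀ and c are the starting and final osmolarities. The area strain is then ε = (V/V₀)^(2/3) − 1. The radius will change too little for me to measure this reliably from ordinary images.

Fourth, I will calculate the added tension as ΔT = Kε, using the stretching modulus K for our lipid. A typical fluid phospholipid has K near 240 mN/m, so my largest step should add roughly 3 mN/m.

Fifth, I will discard vesicles that lose their sugar contrast or suddenly shrink, because a pore releases tension. Rupture becomes likely at a few percent strain.

Finally, I will divide each background-corrected rim intensity by its baseline, correct for the isotonic control, and plot the result with confidence intervals against the estimated added tension.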